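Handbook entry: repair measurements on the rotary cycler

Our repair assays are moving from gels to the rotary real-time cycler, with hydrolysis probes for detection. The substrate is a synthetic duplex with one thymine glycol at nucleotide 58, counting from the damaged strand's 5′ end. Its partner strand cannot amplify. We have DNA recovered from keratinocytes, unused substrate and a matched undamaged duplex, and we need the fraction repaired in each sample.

1. End the test primer opposite nucleotide 57, with its penultimate base, an A, opposite the lesion. On any cycler, Taq sometimes copies through thymine glycol, so a primer that stops short makes unrepaired DNA look several percent repaired. Ending one base beyond it should delay damaged templates by roughly five to six cycles.
2. Confirm that the probe mix contains only non-proofreading Taq. Proofreading shrinks the delay to about one cycle, possibly by trimming the primer.
3. Screen primers ending opposite 59, 58, 57 and 56 on pure damaged and undamaged DNA, because support for this placement comes from one sequence context. Keep the widest gap that leaves the control amplifying efficiently.
4. Amplify a lesion-free reference on the same strand to correct for recovery. Calculate ΔCt = Ct(test) − Ct(reference), then subtract the undamaged control's ΔCt to get ΔΔCt.
5. Assuming near-perfect doubling, take f = 2^(−ΔΔCt). Some background remains, so report (f − b)/(1 − b), where b is the f of unused damaged substrate.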